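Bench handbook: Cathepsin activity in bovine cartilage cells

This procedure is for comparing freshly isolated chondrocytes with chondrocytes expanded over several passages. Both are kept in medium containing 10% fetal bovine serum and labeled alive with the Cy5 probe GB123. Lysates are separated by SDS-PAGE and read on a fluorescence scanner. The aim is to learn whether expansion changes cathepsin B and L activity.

1. Pretreat paired wells for one hour with 50 µM JPM-OEt or 0.1% DMSO, to test dependence on protease activity.
2. Label for four hours with 1 µM GB123 or its amide analog GB125, to test dependence on the warhead. Include a vehicle-only well, which should be blank.
3. Scan the whole gel, expecting a strong band near 66 kDa with both compounds. Non-quenched Cy5 probes can label serum albumin without a warhead, and SDS does not remove the signal. Do not discard the GB125 stock as contaminated on this basis.
4. Quantify individually the bands around 24–35 kDa that inhibitor suppresses and GB125 does not label. Lane totals would let differences in albumin carryover pass for differences in activity.
5. If background interferes, try quenched GB119, which gives only weak albumin signal. It may miss cathepsin B, so it cannot answer the entire question.
6. Record the GB125 pattern for each new cell preparation, because the supporting evidence is limited and the band may be weaker when little albumin carries over.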